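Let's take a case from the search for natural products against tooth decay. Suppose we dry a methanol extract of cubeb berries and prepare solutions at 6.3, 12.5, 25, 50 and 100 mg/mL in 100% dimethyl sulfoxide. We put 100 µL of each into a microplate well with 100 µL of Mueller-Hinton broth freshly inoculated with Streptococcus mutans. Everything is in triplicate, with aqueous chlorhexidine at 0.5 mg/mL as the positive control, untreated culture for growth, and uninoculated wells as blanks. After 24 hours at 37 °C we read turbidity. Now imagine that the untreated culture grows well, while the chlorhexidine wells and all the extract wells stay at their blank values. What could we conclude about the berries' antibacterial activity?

We could conclude nothing about the berries, because the solvent alone would give this result. When we mix 100 µL of extract in neat dimethyl sulfoxide with 100 µL of broth, every extract well contains 50% solvent. Bacterial growth is commonly impaired at roughly 5 to 10%, and we would not expect Streptococcus mutans to grow at 50%, whatever was dissolved in it.

Our controls cannot separate the two effects. The untreated culture shows that the inoculum was viable, and the aqueous chlorhexidine shows that we can detect inhibition, but neither contains the solvent. We therefore cannot report a minimum inhibitory concentration at or below 3.15 mg/mL, our lowest final concentration. Nor can we call the extract inactive.

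To find out, we should dilute the stocks in broth to a constant final solvent concentration of about 1%, which gives up to 1 mg/mL of extract from our strongest stock, and include a matching solvent control. If that control grows while the extract wells stay clear, we can credit the berries.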